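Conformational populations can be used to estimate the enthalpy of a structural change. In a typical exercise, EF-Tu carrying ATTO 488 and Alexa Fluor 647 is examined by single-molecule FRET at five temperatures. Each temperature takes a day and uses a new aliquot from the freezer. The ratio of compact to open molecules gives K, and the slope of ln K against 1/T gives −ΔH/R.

This design confounds temperature with aliquot. Freezing and thawing labeled EF-Tu, even with rapid cooling in 25% glycerol, can create molecules with efficiencies of 0.9–1 that merge with the compact peak. When they form a fraction f of the sample, the measured ratio is (K + f)/(1 − f). Since f can differ between tubes, it can tilt the line as well as scatter the points.

The series should therefore use newly labeled protein, held dark on ice and measured as soon as possible. First record replicate references with GDP and a nonhydrolyzable GTP analog, after two hours at 37 °C with 10 mM nucleotide. Begin each day by repeating the GDP control at one fixed temperature, and do likewise for every thawed backup. If the proportion of doubly labeled molecules above 0.9 rises beyond the variation among fresh replicates, label new protein. Excluding that region would bias K by removing real compact molecules.

The effect is known only from practical experience with this protein and dye pair, so no standard correction exists.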